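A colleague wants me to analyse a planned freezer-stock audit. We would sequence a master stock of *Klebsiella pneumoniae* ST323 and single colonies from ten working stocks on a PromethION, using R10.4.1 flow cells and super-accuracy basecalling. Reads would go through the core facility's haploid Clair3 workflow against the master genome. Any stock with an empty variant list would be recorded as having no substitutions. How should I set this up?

The whole audit rests on an empty file meaning no change. Yet in ST323 isolate comparisons, Clair3 v1.0.10 with the sup_v430 model tags some real substitutions as heterozygous, and `--haploid_precise` erases them. How far that carries to other setups is uncertain, but here it would let a changed stock pass.

I'll begin with mapping at about 100×. With only ten stocks, I can run BCFtools on all of them, plus Clair3 with and without the flag. For each BCFtools SNP tagged heterozygous, I want depth, mapping quality and per-strand counts.

If some have been erased, my first move will be to try pooling both callers' positions and recounting in every stock. A change shared by all ten could be wholly absent from Clair3's lists. I'll accept uniquely mapped alleles that dominate both strands at normal depth, and send unclear ones for Sanger sequencing.

Neither mapping nor assembly is reliably best, so I'll validate both against Illumina on two stocks and consult polished assemblies for close decisions. A stock passes only when both callers support that verdict.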